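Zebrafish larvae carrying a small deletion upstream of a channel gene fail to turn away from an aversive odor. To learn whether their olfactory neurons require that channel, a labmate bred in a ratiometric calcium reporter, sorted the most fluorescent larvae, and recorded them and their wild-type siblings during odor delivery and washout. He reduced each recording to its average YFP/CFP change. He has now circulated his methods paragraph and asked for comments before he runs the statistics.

A recording from a regulatory mutant shows what a cell does with whatever expression the mutation leaves it. Behavior can fail while some gene function persists, so a surviving response in these larvae would not establish that the channel is dispensable.

C. elegans shows how far this can mislead. In the AFD neuron, the promoter allele tax-2(p694) enlarges the late rise during CO2, whereas the null tax-2(ot25) removes it. Some response persists with either allele. Whether this fish gene behaves similarly is unknown, and my comments explained how to find out.

Above all, he should breed the same reporter into a true null and record it beside the upstream deletion, verifying both by sequencing.

Before sorting more larvae, he should look up the reporter's promoter. Losing a signaling gene can lower sensor expression, as happens with gcy-8-driven sensors in the worm null. He should retain faint larvae and genotype them, since they could be the homozygotes he needs. He should then measure resting fluorescence by genotype, expose dim fish for longer, and image wild-type siblings at each mutant's settings. Roughly 10–20 larvae per genotype over several days is a reasonable start, with water-to-water switches to reveal flow artifacts.

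He should also replace the single average, in which a fall can cancel a rise. From wild-type traces he can mark each phase, then calculate (Rf − R0)/R0 for it, with Rf being the mean ratio in that window. R0 comes from just before odor onset for phases during delivery, and from just before washout for an off response. A phase can be called lost only where a normal-sized change would stand above the noise.

Defects common to both lines deserve the most confidence, and activity left in the null points to another pathway. Disagreement could reflect residual expression, other neurons, background, or sensor level. Rescue in these neurons, using a promoter that stays active in the null, would help test the cause.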